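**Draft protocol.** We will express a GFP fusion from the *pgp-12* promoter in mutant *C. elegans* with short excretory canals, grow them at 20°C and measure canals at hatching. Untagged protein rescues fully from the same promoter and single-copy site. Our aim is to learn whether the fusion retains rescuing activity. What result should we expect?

**Comments.** This relies on a reputedly specific driver, and such tools can be active in unsurveyed cells, whose work is then credited to the target. Indeed, *pgp-12* and *glt-3* reporters appear in other embryonic tissues, so rescue at hatching cannot establish cell autonomy.

That error requires a claim about location, however, and you are asking only whether a protein works. Restored canals show activity whichever cells provide it. Expect an active, normally expressed fusion to match the untagged protein, and keep your promoter.

1. Grow the mutant, untagged and fusion strains together.
2. Measure canals at hatching, blind to genotype.
3. Report the fusion's rescue relative to the untagged protein's.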